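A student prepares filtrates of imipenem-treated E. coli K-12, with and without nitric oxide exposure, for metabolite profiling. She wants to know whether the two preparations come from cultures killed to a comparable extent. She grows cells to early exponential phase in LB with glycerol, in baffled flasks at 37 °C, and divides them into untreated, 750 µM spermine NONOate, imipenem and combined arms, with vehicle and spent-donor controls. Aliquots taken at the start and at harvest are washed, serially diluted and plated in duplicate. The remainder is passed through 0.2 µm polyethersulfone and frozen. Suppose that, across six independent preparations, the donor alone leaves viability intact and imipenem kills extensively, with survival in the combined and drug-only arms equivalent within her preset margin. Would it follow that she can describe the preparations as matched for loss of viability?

The claim rests on colony counts, so I want to know whether anything between flask and plate could make unequal killing look equal. Spermine NONOate delivers more than nitric oxide: it leaves spermine and, in aerated medium, nitrite. Spermine can affect porins and stabilise damaged envelopes, which might alter imipenem's action. However, the spent-donor control addresses those products, and the vehicle control covers any alkali from the stock. Besides, an effect on killing would change her explanation of the counts without invalidating them.

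The donor also decays, and baffled flasks hasten the loss of nitric oxide, so early protection might fade before harvest. That would matter if she claimed identical killing kinetics, but she is describing the cultures at the moment she filters them. Imipenem carried onto the plates could continue killing, although washing and serial dilution should leave very little.

Washing itself gives me more pause. Imipenem produces rounded, fragile cells that can burst during centrifugation or dilution, so some cells that were intact in the flask will never form colonies. Yet both arms receive the same handling, and recovery on plates is the ordinary working definition of viability. A false match would require a difference in handling losses that happened to cancel a real difference in survival, and nothing here points to that. Unchanged viability with donor alone also argues against a general plating defect.

Finally, polyethersulfone may adsorb some metabolites, filtration may rupture fragile cells, and freezing may degrade labile compounds. These could shape the profiles, but the counted aliquots undergo neither filtration nor freezing. Equal survival need not mean equal lysis, and her description does not say that it does.

I am fairly confident that the conclusion follows, and the risk of a misleading match seems low. With extensive killing and equivalence within a preset margin across six preparations, she can go ahead and describe them as matched for loss of viability, as measured by colony counts at harvest.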